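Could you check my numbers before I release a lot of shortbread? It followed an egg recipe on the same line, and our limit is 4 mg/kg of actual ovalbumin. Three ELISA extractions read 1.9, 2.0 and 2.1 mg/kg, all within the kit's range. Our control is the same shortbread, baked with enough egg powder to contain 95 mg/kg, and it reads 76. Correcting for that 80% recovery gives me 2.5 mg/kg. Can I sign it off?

Hold the lot for now. Your control gives the recovery at 95 mg/kg, but recovery from baked food can fall steeply with concentration, even with an identical recipe and bake. At a few mg/kg you may recover only 35–40%. Your reading divided by the limit is 2.0/4, so the lot fails at any recovery below 50%, and it could plausibly contain over 5 mg/kg.

Your close replicates cannot reveal a loss they all share. Being within the kit's range does not help either, because its standards were never baked in shortbread.

1. Make incurred references, meaning shortbread with egg added before baking. Prepare a blank and aim for 2, 4, 8 and 20 mg/kg. Dilute the egg powder in flour first so that it spreads evenly.
2. Weigh each batch after baking. Its true concentration is the milligrams of ovalbumin added divided by the finished kilograms.
3. Extract every level several times alongside the lot. Divide each mean reading by its true concentration to get recovery. Use one factor only across levels where recovery proves flat.
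4. Otherwise, find the two references whose readings, y1 and y2, bracket your reading y. With true concentrations c1 and c2, content = c1 + (y − y1)(c2 − c1)/(y2 − y1). Do not extrapolate below the lowest reference containing egg.
5. Check the curve with an independently prepared batch at 4 mg/kg. Release the lot only if it reads below that batch by more than the measurement uncertainty.

Routine LC-MS/MS may not offer a shortcut, since its detection limit can lie above 4 mg/kg. The evidence for the size of this decline is narrow and its cause is unsettled, so treat my figures as a reason to hold, and certify with the recoveries you measure yourself.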